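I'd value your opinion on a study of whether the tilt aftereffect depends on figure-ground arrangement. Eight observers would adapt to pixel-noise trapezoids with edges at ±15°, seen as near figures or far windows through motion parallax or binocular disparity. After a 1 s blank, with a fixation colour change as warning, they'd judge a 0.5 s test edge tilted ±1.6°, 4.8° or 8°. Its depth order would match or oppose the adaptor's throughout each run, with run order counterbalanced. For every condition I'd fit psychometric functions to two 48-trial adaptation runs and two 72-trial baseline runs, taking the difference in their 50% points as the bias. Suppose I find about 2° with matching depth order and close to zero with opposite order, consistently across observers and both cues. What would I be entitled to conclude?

The aftereffect begins as altered sensitivity to the adapted edge, must survive the blank, shifts the test's apparent tilt, and finally appears as a displaced 50% point. The blank and test duration are identical across conditions, so ordinary decay cannot selectively remove it. Subtracting each condition's baseline removes fixed biases associated with figures or windows.

At the judgment stage, a depth change might make the test harder to anticipate. However, depth order is constant throughout each run, and the colour change announces the test. Added noise would also mainly flatten the psychometric function while leaving its midpoint displaced. Concealing 2° would require judgments so poor that the midpoint became barely measurable, producing shallow curves, errors even at ±8° and scattered estimates. Consistent values near zero argue against this. The tested range comfortably brackets both outcomes, and with a discrimination spread of roughly 3°, the trial counts give a rough standard error of 0.6° per individual bias, or 0.2° for the group before observer differences.

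Earlier in the chain, adaptation might remain in neurons tuned to a particular disparity or motion, which the reversed test fails to engage. That could contribute, but it would have to eliminate nearly all transfer for two different cues. Their agreement favours a shared representation of depth order, although it does not prove that the same neurons serve both. The displays also change figure-ground arrangement through depth, so these two descriptions cannot be fully separated.

The justified conclusion is that this tilt aftereffect depends on adaptor and test sharing their depth-defined figure-ground arrangement, with about 2° when they match and little or no transfer when they are reversed. This supports adaptation of orientation mechanisms sensitive to surface organisation. The confidence interval for the opposite-order bias sets the limit on residual transfer, while the cortical site and specific mechanism remain open.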